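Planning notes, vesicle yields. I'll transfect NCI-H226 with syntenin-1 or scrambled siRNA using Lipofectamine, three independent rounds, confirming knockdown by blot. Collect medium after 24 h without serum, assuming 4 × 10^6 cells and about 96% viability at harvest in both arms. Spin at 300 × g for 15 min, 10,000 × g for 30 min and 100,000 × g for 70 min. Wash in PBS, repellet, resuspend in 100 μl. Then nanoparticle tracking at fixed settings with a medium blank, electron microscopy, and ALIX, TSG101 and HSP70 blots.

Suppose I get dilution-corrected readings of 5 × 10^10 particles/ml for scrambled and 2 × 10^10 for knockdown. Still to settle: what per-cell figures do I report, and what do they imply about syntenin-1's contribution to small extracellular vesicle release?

Tracking measures concentration, so multiply by 0.1 ml and divide by 4 × 10^6 cells. Report 1,250 particles recovered per cell over 24 h for scrambled and 500 for knockdown, with the spread across rounds.

Could organelle fragments from damaged cells distort this? That would need substantial or unequal death, but viability is 96% in both arms, and the early spins remove most large debris. Any small shared background would slightly understate the reduction.

Knockdown thus lowers yield by 60%. With the expected morphology and markers, this implies that syntenin-1 supports over half of small vesicle release under these conditions. The remainder may reflect residual syntenin-1 or independent pathways.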